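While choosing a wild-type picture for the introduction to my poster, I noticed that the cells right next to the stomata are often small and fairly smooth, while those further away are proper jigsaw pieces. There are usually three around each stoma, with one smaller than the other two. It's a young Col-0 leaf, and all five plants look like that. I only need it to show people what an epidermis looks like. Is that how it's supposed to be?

Yes, that's just how a young Col-0 leaf should look. Three cells around a stoma, one smaller than the others, form an anisocytic complex, typical of Arabidopsis. The stomatal precursor produces them through a spiral of unequal divisions, so they're younger than the big jigsaw cells and have had less time to grow lobes. Some stomata will have a different arrangement, which is also normal.

For the poster:

1. Pick a sharp field away from the midrib and margin, with a few stomata and several whole jigsaw cells.
2. Label or tint one pavement cell and one pair of guard cells.
3. Add a scale bar and a caption such as "Wild-type Arabidopsis (Col-0) leaf epidermis, showing pavement cells and stomata", plus the leaf's age and which surface you imaged.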